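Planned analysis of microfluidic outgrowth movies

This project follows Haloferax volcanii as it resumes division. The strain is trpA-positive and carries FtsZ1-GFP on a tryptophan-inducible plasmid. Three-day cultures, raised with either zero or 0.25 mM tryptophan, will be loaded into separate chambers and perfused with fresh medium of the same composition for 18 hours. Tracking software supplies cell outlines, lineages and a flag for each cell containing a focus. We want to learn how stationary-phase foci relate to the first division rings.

Flagged cells will not be pooled, because the flag probably covers two different structures. Promoter leak in stationary phase gives several faint spots per cell, whereas even mild continuous induction tends to give one large focus about ten times brighter. Both chambers could therefore start with the same flagged fraction while holding very different amounts of fusion.

Exposure will be identical across chambers and will capture at least a tenfold range without saturation. For each founder cell, we will record spot count, area and intensity. Mean pixel value minus background will be plotted on a log axis beside values for plasmid-free cells. Rings will form a separate category.

Lineages will be scored at 0, 6, 12 and 18 hours. We expect faint spots to yield to rings and disappear by roughly 12 hours. Bright solitary foci that outlast this period will be analysed separately as probable aggregates. If they are common, we will repeat with less tryptophan, supplied only from the start of perfusion. These expectations have narrow support, so our movies must establish the actual timing, and they cannot prove aggregation.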